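Anything present in vast excess can turn a feeble side effect into a decisive one. Take engineered bacterial light-harvesting proteins, which assemble with pigment in detergent. For unknown reasons, ordinary buffer salt can abolish their weak calcium-free assembly, making calcium look essential when it merely helps. The wild type tolerates the salt, so nobody blames the buffer. Weak signals are the first casualties.

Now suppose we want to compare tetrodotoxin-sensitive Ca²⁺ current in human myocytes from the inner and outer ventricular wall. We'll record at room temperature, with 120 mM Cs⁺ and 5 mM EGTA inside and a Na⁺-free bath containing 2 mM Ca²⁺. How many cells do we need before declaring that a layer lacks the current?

Again, a faint signal sits beside an abundant helper. Cs⁺ is our salt, although it acts differently: it flows out through Na⁺ channels. Tetrodotoxin blocks that flow too, so subtraction returns Ca²⁺ entry minus Cs⁺ exit. In mouse apex, this hides the inward current completely. In human cells masking is only a suspicion, but replication wouldn't remove it.

So run a pilot first, replacing Cs⁺ with 150 mM impermeant N-methyl-D-glucamine, brought to pH 7.3 with HCl. Exclude Cs⁺, K⁺ and Na⁺ from both solutions. If masking occurs, the difference current should shift inward relative to Cs⁺ recordings. Calculate your sample size from the Cs⁺-free data, and use that solution for both layers.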